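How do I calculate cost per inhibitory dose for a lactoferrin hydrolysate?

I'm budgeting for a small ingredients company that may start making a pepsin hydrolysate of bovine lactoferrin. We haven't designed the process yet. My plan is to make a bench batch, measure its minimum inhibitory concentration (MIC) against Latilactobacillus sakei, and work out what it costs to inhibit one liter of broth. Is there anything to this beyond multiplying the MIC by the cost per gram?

Your formula is right: cost per liter = MIC in g/L × production cost per gram. But the MIC depends heavily on how you end the digestion. Most protocols say to heat at 80 °C for 15 min. Against at least one L. sakei strain, you then need about twenty times as much hydrolysate as when you stop by raising the pH. At similar production costs, that is twenty times the cost per dose, which would dwarf most savings on reagents.

Here is how I would get the figure.

1. Make up lactoferrin at 50 g/L and pH 3.0, add porcine pepsin at 1.5 g/L, and incubate for 4 h at 37 °C.
2. Gradually add 1 M NaOH until the pH is 8.0. That stops the pepsin without heating.
3. Measure the final volume. Express both cost and MIC per gram of starting lactoferrin, so the added salt isn't counted as product.
4. Determine the MIC of the whole hydrolysate using independent batches, and confirm that an enzyme and salt blank doesn't inhibit.
5. Total the protein, enzyme, acid, base and processing costs, and apply the formula. Give a range, since twofold dilutions are coarse.
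6. Cost intact lactoferrin too. Even the pH-stopped hydrolysate only equals it against L. sakei.

If your engineers want a heat stop, split a batch. Take half to pH 8.0, and heat the other half at 80 °C for 15 min before cooling it and matching pH, salt and volume. Repeat with separate batches, making sure the unheated half inhibits. MICs within twofold make heating acceptable for your organism, while a penalty of fourfold or more means keeping the pH stop.

A dose for actual food will have to be measured in that food. For your broth estimate, budget on the pH-stopped hydrolysate.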